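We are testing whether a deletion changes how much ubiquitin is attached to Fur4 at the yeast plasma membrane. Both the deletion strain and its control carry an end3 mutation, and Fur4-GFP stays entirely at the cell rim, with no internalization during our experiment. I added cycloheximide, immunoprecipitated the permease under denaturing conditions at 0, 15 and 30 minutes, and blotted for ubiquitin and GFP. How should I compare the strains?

Use the samples you have. Cycloheximide hides a phenotype when that phenotype depends on internalized Fur4 traveling back to the surface, as happens in vps37Δ. In your end3 strains the permease never leaves the surface, so there is no recycling for the drug to suppress.

Using unsaturated exposures, subtract background and divide the ubiquitin signal in each lane by the recovered Fur4-GFP signal. Compare these ratios between strains at matching times across independent cultures, with an untagged strain to check specificity. Report the result as surface ubiquitination after cycloheximide treatment.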